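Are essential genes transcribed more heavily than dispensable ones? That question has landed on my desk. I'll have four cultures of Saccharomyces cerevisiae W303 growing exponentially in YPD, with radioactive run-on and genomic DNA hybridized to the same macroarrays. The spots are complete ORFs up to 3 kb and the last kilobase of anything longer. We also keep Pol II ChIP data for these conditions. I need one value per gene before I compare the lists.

My instinct is to divide by genomic DNA and draw two box plots. But my lists contain genes of all sizes, and in this system run-on signal falls with ORF length more steeply than Pol II ChIP, which declines only a little. The DNA division doesn't cure that. Whichever list is richer in long genes would be pulled down, and I couldn't safely credit that to essentiality. Closing the jump at 3 kb would still leave the slope.

So I need the ChIP data too. After DNA normalization and averaging my cultures, I'll take log2 of both assays and turn them into z-scores, saving the run-on mean and standard deviation. I'll separate the complete-ORF spots from the last-kilobase spots. In each set I'll fit two lowess curves against length, one per assay, starting at a 20% span.

The essential line in my script is:

adjusted score = run-on score − (run-on curve − ChIP curve)

Both curves are read at that gene's length. I'll multiply by the saved standard deviation, add the mean, undo the log and compare essential with dispensable genes on those values.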